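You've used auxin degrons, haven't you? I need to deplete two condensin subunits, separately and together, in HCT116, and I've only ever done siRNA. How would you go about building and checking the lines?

I haven't worked at a bench, but I would use AID2, which is well established in HCT116. It pairs OsTIR1(F74G) with 5-Ph-IAA and has much less basal degradation than the original system. Allow three to four months, plus about two for the double.

- Obtain or build a parent expressing OsTIR1(F74G) from AAVS1. Check first for existing condensin lines, including through the Kanemaki lab and RIKEN BRC.
- Tag each subunit with mAID, usually at the C terminus, adding a different fluorescent tag to each. Cut near the stop codon and use donors with roughly 500 base homology arms that destroy the guide site.
- Cotransfect Cas9 and two donors carrying different resistance markers to enrich for tagging of both alleles. Reserve markers for the second gene, and screen 24 to 48 clones.
- Confirm both junctions and loss of the untagged allele by PCR and sequencing. Blot for the size shift with an antibody to the native protein, since a tag antibody misses untagged leftovers.
- Make both singles in parallel, then retarget a validated one for the double. Keep two independent clones of each.

Before adding ligand, compare growth, ploidy, protein level and chromosome spreads with the parent. Repeat this for the double, since individually harmless tags can occasionally impair a complex together, even if the tagged subunits are not known to touch. Then add 1 micromolar 5-Ph-IAA and blot at 0, 0.5, 1, 2 and 4 hours, aiming for over 90% loss. Flow cytometry reveals nonresponding cells, which often have silenced TIR1 and call for recloning. Include vehicle-treated cells and the ligand-treated parent as controls, and ideally an untagged rescue. Blot the other subunits too, since losing one can destabilise partners.

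The big change from siRNA is that you can examine the first mitosis without condensin. Deplete during a G2 arrest with RO-3306, then release with ligand present, because prolonged depletion adds secondary segregation defects.

If a tag impairs function, alone or in combination, try the other terminus. If you want independent control within one line, put dTAG on the second subunit, giving all four conditions in the same clone.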